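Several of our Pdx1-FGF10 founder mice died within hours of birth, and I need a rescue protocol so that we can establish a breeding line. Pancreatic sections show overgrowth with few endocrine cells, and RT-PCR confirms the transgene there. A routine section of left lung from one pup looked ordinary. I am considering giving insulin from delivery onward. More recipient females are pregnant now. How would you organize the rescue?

Find out whether these pups can breathe before treating them with insulin. Expect severe lung malformation in something like half of founders with this construct. The likely explanation is that FGF10 perpetuates early lung cells in which Pdx1 is normally weak and short-lived. Your ordinary section cannot exclude this, since disease may be confined to another lobe.

Collect the next litters at E18.5. From every founder, photograph and process all five lobes under separate labels, comparing their size and terminal branch spacing with those of nontransgenic littermates. Test each by transgene-specific RT-PCR and by in situ hybridization at several depths. Stain for persistent PDX1 together with FGF10. Examine any stored chests from the dead pups as well.

If abnormal, expressing lobes recur in independent founders, respiratory failure becomes a leading explanation, and insulin would not correct it. In that case, build an inducible line that can be bred with FGF10 switched off, and check its lungs too. Pursue insulin only if glucose measurements in newborns show a need.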